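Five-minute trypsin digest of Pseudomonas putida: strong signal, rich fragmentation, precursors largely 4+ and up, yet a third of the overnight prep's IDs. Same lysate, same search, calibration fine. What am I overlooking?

You're most likely overlooking the missed-cleavage limit in your search. Five minutes probably left long, partly digested peptides whose internal lysines and arginines explain the high charges. They can fragment well, but a search allowing only one or two missed cleavages never considers many of them.

Your ID list cannot show what the search excluded, so plot the masses of all fragmented precursors in both runs, using M = z × (m/z − 1.0073). A thorough digest falls mostly below 3,000 Da.

I'd work through these in order, starting with the data you already have.

1. The search may exclude the peptides. Keep full tryptic specificity, but allow five missed cleavages, lengths up to 60 or 70 residues, masses up to about 8,000 Da and precursor charges up to at least 7+. Keep variable modifications minimal and search the overnight file identically. A gain mainly in the short digest, with many well-scoring peptides carrying three or more missed cleavages, confirms it. Peptide IDs could double or more, but this depends on the preparation. Compare limits of two to five at 1% FDR, go higher if counts are still climbing, and keep the smallest limit near the plateau.

2. The spectra may be misread. Large precursors often have the wrong charge or monoisotopic peak picked, and their fragments are multiply charged. Inspect a few isotope envelopes, allow isotope errors up to +3 and enable fragment deisotoping and charge deconvolution. Suspect this if excellent spectra remain unassigned after widening the limits.

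3. The digest may be too incomplete for your method. Very large pieces separate poorly, and overlapping products from abundant proteins use up sequencing time. Look for crowding late in the gradient and run both digests on a gel. Remaining protein bands or a heavy smear mean that search changes will only recover part of the loss.

If you need five minutes, try trypsin at about 1:10, ideally with Lys-C, in prewarmed buffer at pH 8, with any urea below 1 M. Heat-stable or immobilised trypsin sold for rapid digestion is another good option, but avoid urea at high temperatures. Otherwise, compare 5, 15, 30 and 60 minutes, stopping each with acid, and take the shortest that gives mostly 2+ and 3+ precursors below 3,000 Da.

Judge the result on protein IDs and replicate precision as well as peptide counts. Partial digests can give good coverage, but small timing differences make them harder to quantify.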